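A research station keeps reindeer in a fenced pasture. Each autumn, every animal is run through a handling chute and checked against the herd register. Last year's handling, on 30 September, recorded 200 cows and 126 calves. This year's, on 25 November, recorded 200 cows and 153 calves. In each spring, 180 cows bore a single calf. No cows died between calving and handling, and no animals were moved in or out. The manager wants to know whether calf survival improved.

The right calculation follows from how animals enter the count.

1. Begin with N cows, of which a proportion f give birth. If a fraction S(t) of calves survives to day t and no cows die, the herd contains N × f × S(t) calves and N cows.

2. Let p(t) be the chance that a living calf is counted, and q(t) the chance that a cow is counted. The observed number of calves per cow is then approximately R(t) = f × S(t) × p(t)/q(t).

3. Consider what can change with the date. Survival can only fall. In surveys of free-ranging herds, however, p/q may rise through autumn, possibly because mothers join conspicuous groups later than other cows. The observed ratio can then increase despite deaths, and comparing different dates requires an estimated date effect with its uncertainty.

4. Apply the station's conditions. Every animal passes through the chute, so p = q = 1 on both dates. The expression reduces to R(t) = f × S(t), and the ordinary estimate S(t) = R(t)/f holds. Borrowing a date slope from aerial surveys would introduce error.

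5. Insert the counts. In both years, f = 180/200 = 0.90. Last year, R = 126/200 = 0.63, giving survival of 0.70 to 30 September. This year, R = 153/200 = 0.765, giving survival of 0.85 to 25 November.

6. Bring the results to a common date. Every calf alive on 25 November was also alive on 30 September, so this year's survival to 30 September was at least 0.85.

Survival to the end of September therefore improved by at least 15 percentage points, and the later count really is conservative. Because these are complete counts, the figures describe the two cohorts without survey sampling error. They do not show why survival improved or whether it will stay high.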